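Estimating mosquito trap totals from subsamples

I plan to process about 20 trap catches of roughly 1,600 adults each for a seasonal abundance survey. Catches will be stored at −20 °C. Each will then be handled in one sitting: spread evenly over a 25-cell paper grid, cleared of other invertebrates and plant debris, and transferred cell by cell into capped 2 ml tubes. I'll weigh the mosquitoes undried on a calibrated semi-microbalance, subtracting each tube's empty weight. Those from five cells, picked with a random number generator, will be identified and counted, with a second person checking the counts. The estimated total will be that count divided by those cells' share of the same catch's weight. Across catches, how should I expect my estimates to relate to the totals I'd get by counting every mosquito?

Let's follow one mosquito. It loses some water in the trap and freezer, may collect a little condensation as it thaws, and then dries slowly on the paper while we remove debris. Once its tube is capped, water loss from the weighed contents practically stops. It is no longer at its living weight, but its neighbours have had much the same history.

Our calculation needs only the mean weight per mosquito in the five cells to match that of the whole catch. If every insect loses a fifth of its weight, the share is unchanged, so moisture differences between catches cancel. The last cells do dry for longer than the first, but a 10% error would require our five to average about 10% lighter or heavier than the catch. That is unlikely in one sitting, and random selection favours neither direction. We just weigh all tubes before opening any for identification.

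Our mosquito might also be large or blood-fed. We are sampling about 320 insects, though, so if individual weights vary by roughly 40 to 50%, the sampling error in their mean is roughly 2 to 3%. Some clumping by size would add scatter without much bias.

We should therefore expect estimates to track full counts closely along the one-to-one line, with no appreciable tendency to run high or low. As a rough guide, a catch of 1,600 will typically be estimated within 5%, or 80 mosquitoes, and most within 10%. Drying is unnecessary.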